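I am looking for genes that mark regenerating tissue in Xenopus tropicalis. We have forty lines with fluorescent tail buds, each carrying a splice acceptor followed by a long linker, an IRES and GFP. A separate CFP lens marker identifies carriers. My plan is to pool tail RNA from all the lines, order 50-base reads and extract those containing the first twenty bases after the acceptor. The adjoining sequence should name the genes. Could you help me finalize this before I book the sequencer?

The most important change is to search from GFP itself. A trap can shine well even when host exons join a cryptic acceptor just upstream of the reporter. Your twenty bases would then be spliced out along with the IRES, and the search would return nothing, or only the few transcripts that follow the design.

1. Make small pools and order paired reads, preferably 150 bases each. A useful read must span the start of GFP, any retained cassette sequence and enough frog sequence to map. Short reads from a large pool will leave many lines unresolved.
2. Build the query from the first bases of the GFP coding sequence, taking enough to have no match in the frog genome. Search for it and its reverse complement.
3. Require the mate to match GFP. Because CFP is very similar, use distinguishing positions and the marker's known upstream sequence to exclude marker reads.
4. Orient the hits and trace each one backward from GFP until it diverges from the cassette. That point is your candidate junction, wherever the plasmid map puts the acceptor.
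5. Clip off all cassette bases and map the host portion. Expect a host splice donor on one side and an AG just before the retained sequence in the cassette. Allow for unannotated leader exons tens of kilobases from the coding region.
6. Assign each candidate to a line by genomic flanking PCR, confirming a correctly oriented insertion downstream of the donor.
7. Plot coverage along the cassette and see whether separate lines share an acceptor. Trust junction reads over the ratio of IRES to GFP counts, which also reflects region length and RNA structure.
8. If the IRES is missing, examine the host reading frame, since translation may now depend on it.

The evidence for this behavior comes from one construct in another species. Yours may splice as intended, and this search will recover either outcome if the reads are long enough.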